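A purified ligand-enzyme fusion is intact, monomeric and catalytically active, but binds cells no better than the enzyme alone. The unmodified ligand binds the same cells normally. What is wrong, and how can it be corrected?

Most likely, the enzyme is blocking the ligand's binding surface, or the junction has taken away a free terminus that the ligand needs. Catalytic activity only shows that the enzyme half is folded. Move the enzyme to the ligand's other end and separate the two with a flexible glycine-serine linker of about 15 to 25 residues. I'd make both orientations with two linker lengths in parallel. A longer linker can relieve crowding, but it won't restore an essential free end, so keep purification tags off that end too.

The next possibility is that the ligand half is misfolded or lacks a necessary modification, which can happen even in a clean monomer. Suspect this especially if a disulfide-containing ligand was made in the bacterial cytoplasm. Secreting the fusion from mammalian cells is the usual fix. Also, if the native ligand works as a dimer or trimer, a monomeric fusion is itself the clue, and you need to restore assembly by changing orientation or adding an oligomerization domain.

The quickest test is to titrate the fusion against labeled native ligand on cells at 4 °C, with unlabeled ligand and enzyme alone as controls. Normal competition means that it does bind, and you should look at washing losses or enzyme background. If it fails and the linker has a protease site, cleave it and retest. Recovered binding points to obstruction, while continued failure suggests misfolding or an incorrect terminus.

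If neither orientation works, make the proteins separately and couple them through a single cysteine or click handle placed away from the binding face. For detection alone, biotinylated ligand followed by a streptavidin-enzyme conjugate is simpler.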